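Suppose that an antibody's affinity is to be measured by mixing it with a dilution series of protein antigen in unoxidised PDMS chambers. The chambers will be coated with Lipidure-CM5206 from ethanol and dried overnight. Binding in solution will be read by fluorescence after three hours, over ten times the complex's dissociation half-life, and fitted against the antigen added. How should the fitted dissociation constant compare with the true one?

Incomplete equilibration is the familiar objection, but an incubation of ten half-lives disposes of it. Less conspicuous is the assumption that a blocking polymer will function wherever it has been left to dry. On a rubbery support, attachment probably depends on the solvent opening the network enough for chains to enter. A solvent that stays outside it is likely to leave only a weakly held residue.

Ethanol has very little swelling effect on PDMS, so these walls may compete for the antigen. To the extent that they remove it, more must be added to occupy half of the antibody. The fitted constant will then be too high, and the antibody will be judged weaker than it is. The size of the error can't be predicted from the plan.

Lipidure applied from ethanol can leave PDMS binding albumin much as it does untreated. Applied at 0.5 wt% in 1:9 (v/v) ethanol/chloroform, it gives blocking that outlasts ethanol washing and heat sterilisation. Since 1 mL of ethanol and 9 mL of chloroform weigh 14.2 g, the polymer required is 14.2 × 0.005/0.995 g, or about 71 mg. Coat briefly in a fume hood, testing a spare first, and dry to constant mass. Then hold the most dilute antigen in a coated chamber for three hours, and measure how much can be recovered.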